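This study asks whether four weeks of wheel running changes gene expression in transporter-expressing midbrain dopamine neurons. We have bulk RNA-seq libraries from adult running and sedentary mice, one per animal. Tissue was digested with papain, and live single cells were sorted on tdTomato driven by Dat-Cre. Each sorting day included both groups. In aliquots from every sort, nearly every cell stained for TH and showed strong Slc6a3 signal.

We will analyse the libraries with a standard differential expression model.

Cell identity would need further work had we pooled cells on Pitx3-eGFP alone. That reporter includes Dat-low neurons, roughly half of them non-dopaminergic, which can grow from a small minority in tissue to most of an adult sort. Such pools need another identity marker and a comparison with sections. Our cells were selected through the transporter gene itself, and the aliquots confirm their identity individually. They are the population named in our question, so no further gate or mixture correction is needed.

We will check library quality, remove genes with very low counts and fit a negative binomial model with sorting day and exercise group as terms. The mouse is the unit of replication. We will report log2 fold changes and call differences at a false discovery rate of 5%. Conclusions will refer to sorted Dat-expressing dopamine neurons, since Th-positive subtypes with little transporter fall outside the question.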